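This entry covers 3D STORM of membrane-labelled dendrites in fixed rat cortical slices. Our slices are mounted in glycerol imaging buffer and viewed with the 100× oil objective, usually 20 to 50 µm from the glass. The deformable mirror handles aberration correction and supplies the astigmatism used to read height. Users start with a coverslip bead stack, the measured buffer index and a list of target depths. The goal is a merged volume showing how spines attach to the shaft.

1. Plot wx − wy against z from the beads. This is the curve to preserve at every depth.
2. Simulate spots at each target depth using our objective and indices. Refocus and remove only the mirror's corrected modes, because the remaining higher-order spherical aberration is what weakens ellipticity.
3. Fit simulated spots over a range of astigmatism amplitudes, and tabulate whichever best restores the bead curve. Redo this if the buffer, optics or corrected modes change, since each affects the answer.
4. Measure the site's depth, pre-correct spherical aberration and optimize on blinking molecules to remove local distortions.
5. **Apply the larger amplitude tabulated for that depth.** The coverslip setting would compress z, and recalibrating a shallow curve cannot recover precision.
6. Check fitted z against stage steps scaled for focal shift, because a sharp lateral image says nothing about height.
7. Record overlapping planes, correct drift and focal shift, and merge. Look for hollow shafts that coincide between planes. Stay within about 50 µm, since added astigmatism cannot overcome the background deeper in.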